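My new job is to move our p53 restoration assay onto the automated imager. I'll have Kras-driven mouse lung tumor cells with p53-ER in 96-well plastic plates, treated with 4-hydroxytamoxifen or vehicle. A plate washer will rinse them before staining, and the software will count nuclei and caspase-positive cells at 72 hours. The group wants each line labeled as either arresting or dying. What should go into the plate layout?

I need Matrigel wells too. With manual staining, these lines can show apoptosis in gel but only slowed growth on plastic, and I should expect the same risk with an imager. Whether gel promotes death or just keeps dying cells around remains open.

Labs don't all agree, so I'll check ours against vehicle at 24, 48 and 72 hours: gels, rinsed wells, and wells plus every floating cell, collected before the washer runs. If rinsed wells match the gels' rise, plastic will do. If matching takes floaters, I'll always count them. If a gap remains, both formats stay.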